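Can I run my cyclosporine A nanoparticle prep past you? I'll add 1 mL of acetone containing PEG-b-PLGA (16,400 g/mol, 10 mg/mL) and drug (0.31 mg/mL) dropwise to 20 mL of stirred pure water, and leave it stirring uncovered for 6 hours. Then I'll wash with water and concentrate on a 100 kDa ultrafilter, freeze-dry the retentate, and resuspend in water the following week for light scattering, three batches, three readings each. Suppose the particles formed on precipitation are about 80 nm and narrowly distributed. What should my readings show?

When the acetone mixes into water, the PLGA blocks collapse into cores carrying the drug, and the PEG forms a hydrated layer that keeps the particles apart. That protection depends on liquid water. It should hold through stirring and ultrafiltration, provided you don't spin the membrane dry.

The step I stop at is freeze-drying. As ice grows, it crowds the particles into tiny unfrozen pockets, and drying then removes the water from the PEG. The chains can crystallize across neighbouring particles, and cores pressed together can stick permanently. Is anything there to keep them separate? Usually a sugar glass or leftover stabilizer does that job, but you start in pure water, wash with water and add nothing. You also concentrate the particles first, which makes contact more likely. The PEG coat alone is generally not enough.

So I wouldn't expect to get your narrow 80 nm peak back. The resuspended material will probably be cloudy, with an apparent size of hundreds of nanometres to microns, a high polydispersity index, perhaps 0.3 or more, and possibly several peaks. I can't predict the exact size. Large particles scatter so strongly that even partial aggregation would mask the surviving 80 nm population. Batches may disagree, and successive readings may drift as clumps settle. Those numbers would describe drying damage, and could wrongly persuade you that the precipitation failed.

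I'd measure an aliquot after evaporation and another after ultrafiltration, where you should see about 80 nm. Then add sucrose or trehalose after the last wash, trying roughly 5 to 10% w/v, freeze quickly and dry it alongside a sugar-free portion. Dilute well before reading, or correct for the sugar's viscosity. Sonication may break up some clumps, but I'd only trust the dried preparation once its size and polydispersity match the fresh sample.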